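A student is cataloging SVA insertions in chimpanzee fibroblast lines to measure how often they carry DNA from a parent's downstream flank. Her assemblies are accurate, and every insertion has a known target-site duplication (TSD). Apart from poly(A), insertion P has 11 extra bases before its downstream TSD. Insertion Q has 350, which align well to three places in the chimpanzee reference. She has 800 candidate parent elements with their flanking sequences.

Question 1. Why would requiring 30 bp and a unique match be a poor way to score P and Q?

Answer. It rejects both, although both may be real. Transductions can shrink to roughly 9 bp, often just the parental TSD, while sibling insertions give longer segments several hits. This knowledge comes from humans, so she should verify each chimpanzee case directly.

Question 2. How should she test P?

Answer. She should narrow the parents by subfamily and shared variants, then align all of P to them and their flanks. The 11 bases must match immediately beyond a parent's tail, beginning with that parent's TSD. Without a match, P is unresolved. Chance predicts 800/4^11, or about 0.0002 matches, but A-rich sequence matches more readily, so unrelated flanks provide a necessary control.

Question 3. How should she locate Q's origin?

Answer. She should rule out hits that end in poly(A) or lie with an SVA between paired TSDs, since these are probably transduced themselves. A clear remaining origin supports the call even if no source SVA survives upstream.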